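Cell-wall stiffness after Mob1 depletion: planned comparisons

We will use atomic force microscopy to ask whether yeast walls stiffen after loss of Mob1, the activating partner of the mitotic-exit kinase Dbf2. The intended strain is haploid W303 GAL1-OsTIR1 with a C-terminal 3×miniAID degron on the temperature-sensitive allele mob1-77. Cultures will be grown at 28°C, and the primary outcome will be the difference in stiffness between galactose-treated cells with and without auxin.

In W303 dbf20Δ, uninduced C-terminal miniAID on dbf2-2 is lethal, and CDC14-TAB6-1, which loosens nucleolar anchoring of Cdc14, rescues it. Whether tagged mob1-77 would also die is unsettled. We will therefore tag one copy in a mob1-77 homozygous diploid heterozygous for CDC14-TAB6-1, dissect tetrads on glucose at 25°C, and genotype spores against untagged siblings. If tagged spores thrive without that allele, including uninduced at 28°C, we omit it. If they need it, every control carries it, and we confirm that induction stops growth and depletes Mob1. If both classes die, we change the tag position.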